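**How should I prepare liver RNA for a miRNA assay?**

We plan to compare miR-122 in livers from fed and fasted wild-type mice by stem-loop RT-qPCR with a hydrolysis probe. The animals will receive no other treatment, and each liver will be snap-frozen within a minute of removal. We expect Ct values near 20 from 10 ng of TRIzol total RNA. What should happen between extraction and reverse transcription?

**Best answer**

Degradation is the usual fear with liver, but such prompt freezing takes care of it.

I would pause instead over whether the extract holds a second molecule bearing your target's sequence. An assay that accepts both will add them together, which matters when the unwanted one supplies an appreciable share.

In stem-loop assays that molecule is DNA encoding the precursor. It can inflate readings from plasmid-transfected cells despite a clean no-RT control, probably because reverse transcriptase copies it too. That is why total RNA normally gets DNase.

Your mice carry only their genomic copies, however, and miR-122 is very abundant. Even 10 ng of pure genomic DNA gives a Ct of only about 34–36, over ten thousand times below your expected signal. You can go ahead without digestion. Measure the RNA, dilute it to 2 ng/µL, and use 5 µL per 15 µL reverse transcription.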